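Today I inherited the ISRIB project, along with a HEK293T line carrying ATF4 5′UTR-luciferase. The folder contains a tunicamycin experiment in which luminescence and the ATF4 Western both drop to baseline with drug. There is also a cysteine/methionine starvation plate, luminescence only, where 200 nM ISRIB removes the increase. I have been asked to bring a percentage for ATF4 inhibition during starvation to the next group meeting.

I could write down 100%, but that would describe luciferase alone. Under this starvation, ISRIB can shut off reporter induction while only partly lowering endogenous ATF4. The Western in the folder vouches for the reporter under ER stress and no further. What I need most is a blot from starved cells.

I'll plate six conditions in replicate: complete medium, starvation medium and tunicamycin, each with vehicle or ISRIB. Tunicamycin gives me a reference for a full block. I'll collect light readings and lysates together at six hours so that timing cannot explain a difference.

Before normalizing, I'll look at how far starvation raises the reporter. I expect a weak rise, which would leave little range for seeing a residual response.

Next I'll calculate (S − I)/(S − U), with S for stress alone, I for stress plus ISRIB and U for unstressed cells. I'll do it once for luminescence and once for loading-corrected bands. If S − U is about as small as my replicate scatter, I won't quote that percentage. The two values get separate columns, and the blot supplies the answer about ATF4 protein.

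What if the band lands between fed and starved? I won't blame the compound as long as it blocks the tunicamycin response. Persistent phospho-eIF2α wouldn't worry me either, because ISRIB acts downstream of it. I would titrate the drug to look for a plateau, then measure ATF4 mRNA and protein decay, neither of which the reporter captures. A luciferase without the upstream open reading frames would tell me whether amino acid shortage is limiting synthesis generally.

At the meeting I should say that the cause is unresolved, and that the evidence comes from one line at one dose, with readouts taken at different times. I have no expected size for the gap, and I won't assume that it applies to other ways of activating GCN2.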